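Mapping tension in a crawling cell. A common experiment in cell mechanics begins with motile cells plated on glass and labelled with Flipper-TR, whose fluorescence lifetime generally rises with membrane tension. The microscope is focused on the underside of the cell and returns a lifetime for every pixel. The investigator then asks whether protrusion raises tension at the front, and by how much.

Each pixel collects light from all membrane within the optical section. At the outline this includes unattached membrane, which reads roughly 0.25 ns above attached membrane. That probably explains why a high-lifetime border, 1–2 µm wide, surrounds even actin-arrested cells. Protrusion produces something broader: a nearly linear fall of about 0.2 ns over 10 µm or more. Subtracting interior from edge can therefore double the effect, or invent one. Instead, fit lifetime against distance between about 3 and 10 µm behind the front, and confirm that the same interval at the rear is flat.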